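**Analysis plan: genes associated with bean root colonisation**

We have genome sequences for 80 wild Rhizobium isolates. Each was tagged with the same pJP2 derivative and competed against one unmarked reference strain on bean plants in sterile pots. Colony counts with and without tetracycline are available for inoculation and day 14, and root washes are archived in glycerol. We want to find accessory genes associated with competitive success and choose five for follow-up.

The phenotype must be validated before any association is fitted. RK2 par genes do not secure pJP2 derivatives in every wild background. Roughly a quarter of isolates may lose them, although that estimate is thinly supported. Uncorrected scores could therefore lead us to genes for plasmid maintenance.

**Retention.** Every isolate will be grown alone without antibiotic, both for about 20 generations in broth and for 14 days on beans. At least 100 colonies from nonselective plates will be patched onto tetracycline. The resistant fraction from plants defines r. Stability in one isolate will not vouch for another.

**Identity.** For isolates showing loss, sensitive colonies from archived mixtures will be assigned by strain-specific PCR. Where that is impractical, resistant counts will be divided by r before subtraction and flagged as approximate. Counts will stand where r is close to one.

**Association.** The trait will be the logarithm of [p/(1−p)]/[p₀/(1−p₀)], using corrected harvest and inoculum shares, p and p₀. Badly affected isolates will be reassayed with chromosomal markers validated against their parents. Only genes associated with the corrected trait will be shortlisted.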